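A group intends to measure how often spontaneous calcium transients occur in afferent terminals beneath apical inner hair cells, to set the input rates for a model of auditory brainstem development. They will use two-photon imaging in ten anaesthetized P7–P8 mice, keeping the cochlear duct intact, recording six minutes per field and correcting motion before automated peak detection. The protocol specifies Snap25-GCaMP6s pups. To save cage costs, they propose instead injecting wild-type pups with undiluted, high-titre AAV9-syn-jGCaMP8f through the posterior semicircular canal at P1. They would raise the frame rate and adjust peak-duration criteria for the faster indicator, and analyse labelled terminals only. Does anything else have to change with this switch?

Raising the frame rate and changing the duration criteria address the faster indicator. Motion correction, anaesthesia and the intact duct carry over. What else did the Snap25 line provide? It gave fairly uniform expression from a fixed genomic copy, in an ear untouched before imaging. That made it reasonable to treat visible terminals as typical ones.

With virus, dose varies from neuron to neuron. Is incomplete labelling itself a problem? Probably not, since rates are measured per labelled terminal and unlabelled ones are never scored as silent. What about terminals that are labelled, but only faintly? Six or seven days is short for viral expression, and a small terminal imaged at a high frame rate supplies few photons per frame. It could appear clearly in the averaged image while its weaker transients stay buried in noise. It would then be included in the analysis with too low a rate, and the model would take a detection limit for physiology.

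Reasoning takes me as far as that doubt, since a better sensor could in principle offset lower expression. The rest is empirical: in these terminals, virally delivered jGCaMP8f can report about an order of magnitude fewer events than a GCaMP6 transgenic, even at the highest available titre. Support for this is sparse, and low expression has not been isolated as the cause.

The group should stay with Snap25-GCaMP6s for the rates that feed the model. If they want the virus in future, they should first record three or so injected pups alongside age-matched transgenics, which should be enough to reveal a severalfold shortfall.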